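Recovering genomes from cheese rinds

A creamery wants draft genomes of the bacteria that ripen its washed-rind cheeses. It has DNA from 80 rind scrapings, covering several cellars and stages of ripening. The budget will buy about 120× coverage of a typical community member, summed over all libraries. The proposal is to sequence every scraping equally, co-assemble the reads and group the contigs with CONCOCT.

Choose the number of libraries and the binner together. Eighty libraries would average only 1.5× each. CONCOCT fits Gaussian clusters to log coverage, and near zero, sampling noise and pseudocounts distort those values, especially for short contigs and rare species.

To keep CONCOCT, start with 10–20 contrasting scrapings at 6–12×, accepting that transient organisms may be missed. Co-assemble, but calculate coverage separately for each scraping, since differences between scrapings distinguish the genomes.

To keep all 80, count the reads per scraping on contigs longer than about 1 kb, and fit a multinomial mixture, as MetaGen does. It groups contigs by how their raw counts divide among samples, so additional shallow samples can help. Species whose abundances change proportionally remain hard to separate.

This advice rests on simulations with older tools, and results elsewhere are mixed. Before ordering, simulate a similar community at 120×, split among 5, 10, 20, 40 and 80 samples, and compare your binner's precision, recall and adjusted Rand index.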